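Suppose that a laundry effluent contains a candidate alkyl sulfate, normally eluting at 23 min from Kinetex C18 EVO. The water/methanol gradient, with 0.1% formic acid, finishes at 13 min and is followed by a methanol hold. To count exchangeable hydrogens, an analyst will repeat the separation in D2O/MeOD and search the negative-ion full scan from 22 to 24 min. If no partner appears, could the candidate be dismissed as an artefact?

An absence means something only if the search covered the right place. Here that place is borrowed from a run in another solvent, and lies in a stretch of constant composition. Retention often transfers well during a steep gradient, but the gradient probably masks solvent differences that show once it stops. Why they arise is not established, and their direction has to be learned by measurement.

The candidate normally spends ten minutes in that stretch. If it moves, the search will inspect baseline, and a real constituent of the effluent will be struck from the list. It therefore cannot be dismissed.

In this system the movement is known to be forward. Surfactants with a polar head and long apolar tail that normally elute in the hold can arrive as much as 10 min earlier in D2O/MeOD, as sharper peaks around the end of the gradient.

Search from 11 min to beyond 23 min, starting with 13 to 16 min, and give MS/MS the same wide window. An alkyl sulfuric acid has one exchangeable hydrogen, which is lost on ionisation, so extract the unchanged anion mass. Accept a partner when its accurate mass and fragments correspond and any homologues have moved consistently.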